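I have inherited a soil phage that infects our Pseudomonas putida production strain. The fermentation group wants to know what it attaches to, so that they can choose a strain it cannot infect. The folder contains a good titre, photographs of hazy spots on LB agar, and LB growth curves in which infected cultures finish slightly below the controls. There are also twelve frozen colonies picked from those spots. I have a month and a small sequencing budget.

I should find a medium in which this phage clears the parent, and then stay in it throughout. Those twelve colonies may be ordinary sensitive cells that displayed too little receptor to be killed. Such cells would vastly outnumber real mutants, so picking more would hardly help.

The idea rests on a few Pseudomonas aeruginosa phages, and other labs' results are mixed. I need to check it on my strain.

First, I will compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron, at 30°C to suit this organism. I will start at 10⁵ CFU/mL, with and without phage at a multiplicity of infection (MOI) of 1, and read optical density for 24 hours. I want visible clearing and a low ratio of infected to uninfected curve area. Whichever medium delivers that becomes my medium for precultures, selection, streaking and retesting. Overnight cells can have different surfaces, so I must test at the growth phase I will infect.

Next, I will grow cells to OD600 0.5, dilute them, and fill 90 wells with 10⁴–10⁵ cells and 10⁸ PFU each, in 200 µL. The sealed plate will shake for 36–48 hours if the medium is minimal. With K clear wells and N cells per well, mutant frequency is −ln(K/90)/N. I will adjust N until K is 20–80.

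What if everything grows? I will retest survivors. Resistant ones suggest I added too many cells, while sensitive ones send me back to the medium comparison.

Then I will streak survivors from independent cultures three times, confirm resistance and sequence them with the parent. Finally, I will measure free phage after ten minutes at MOI 0.01. Receptor mutants should leave nearly all of it unbound, unlike the parent, and restoring the gene should bring back both adsorption and plaques.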